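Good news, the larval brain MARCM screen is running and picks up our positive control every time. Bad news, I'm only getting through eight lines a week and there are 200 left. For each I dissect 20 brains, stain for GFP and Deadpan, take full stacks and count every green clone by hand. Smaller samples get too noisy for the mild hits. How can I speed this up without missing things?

Keep the 20 brains and cut the work per brain. If your score is the number of green clones, you shouldn't need antibodies or full-resolution stacks for the first pass. Fix for 20 minutes in 4% formaldehyde, wash, mount and image native GFP within a day or two. Line up each genotype's brains on one slide with spacers, and run an unattended multiposition scan at 10x or 20x with 3 to 5 µm steps. Save Deadpan and detailed stacks for the hits. If Deadpan is essential to the score, keep it and stain many lines in parallel in mesh-bottomed wells.

Next, stop counting by hand. A Fiji macro with background subtraction, thresholding and 3D Objects Counter will give you clone number and volume, leaving you to check the overlays for merged clones. You can test this today by downsampling stacks you've already scored. Then run the whole shortened method blind on your negative control, positive control and a couple of mild hits. The mild hits matter most, because a strong control can survive a method that misses them.

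Include unshocked controls in that run. Central brain neuroblasts can silence tub-GAL80 without recombination, giving green heterozygous lineages that dilute mild effects. If the unshocked count is a sizable share of the induced one and persists without FLP, test another tub-GAL80 insertion and keep to one GAL4 copy.

You can also save effort by stopping early on clear results. Fix all 20 brains, score ten, and finish the rest unless the line is an obvious hit or sits well away from your hit threshold on the normal side. Set those cutoffs by resampling your existing counts to see how often a mild hit would be lost. Keep them generous, and confirm every candidate from a fresh cross with the full protocol. Add unshocked siblings at that stage, since some mutations change the silencing rate even when heterozygous.

Dissection will probably become the limit. Invert and fix the larval heads in bulk, removing the brains only at mounting, and stagger crosses so larvae are ready daily. Keep larval age, food, rearing temperature and heat shock tightly matched, with a control in every batch, since variable induction and background add directly to your noise. Reaching 16 to 20 lines a week would cut the remaining 25 weeks to between 10 and 13.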